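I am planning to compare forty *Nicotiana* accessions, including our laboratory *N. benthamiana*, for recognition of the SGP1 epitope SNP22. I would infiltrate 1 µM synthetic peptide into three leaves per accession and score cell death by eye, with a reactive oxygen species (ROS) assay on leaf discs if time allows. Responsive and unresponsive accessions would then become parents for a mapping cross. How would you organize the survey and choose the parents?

Settle the form of the elicitor before surveying anything. In *N. benthamiana*, free SNP22 triggers ROS but no obvious death, yet it kills when fused to His-tagged maltose-binding protein (His-MBP). Your plan could therefore select an "unresponsive" parent that recognizes the epitope perfectly well.

1. Confirm that your peptide triggers ROS in the laboratory line. SNP22 is already located, so you can skip the usual scan of overlapping 30-mers and the trimming of their shared active core.

2. On the same leaves, infiltrate peptide at 1, 10 and 50 µM beside full-length SGP1 and an inactive peptide in matching solvent. Death might simply take a higher effective dose than ROS. If the peptide kills specifically, you can stay with it.

3. Otherwise, purify a His-MBP fusion of exactly those 22 residues. Infiltrate it at 1 µM next to carrier purified in the same way. This pair matters most, so put it on every accession. A lesion tells you little if the carrier produces one too.

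4. Check specificity with alanine substitutions in both formats, then in full-length protein. Largely the same changes should remove ROS and death. I25A and W44A are useful because either abolishes both responses in full-length SGP1.

5. Measure ROS in every accession, and record length, format, dose and readout with each score. Killing by a fusion does not show that the segment kills unaided.

The difference between formats rests on visual scoring in *N. benthamiana* and may or may not hold in its relatives, so repeat steps 2 and 3 on a few of them first. If neither format kills your laboratory line, check the insert and try a longer segment.

If only the fusion kills and carrier patches stay healthy, survey death with the fusion and ROS with the peptide. Choose your unresponsive parent from accessions that repeatedly lack both responses.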